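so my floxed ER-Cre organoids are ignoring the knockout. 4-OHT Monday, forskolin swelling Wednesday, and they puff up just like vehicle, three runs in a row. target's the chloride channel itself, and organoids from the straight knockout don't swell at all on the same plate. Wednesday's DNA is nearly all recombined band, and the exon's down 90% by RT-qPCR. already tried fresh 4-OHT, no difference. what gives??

Most likely the gene is gone but the channel protein is still there. Recombination takes much of the first day, then existing mRNA and protein have to decay, so 48 hours is early. Swelling also saturates, meaning a small fraction of normal channel can give a nearly full response. Your DNA and qPCR show the 4-OHT worked, and the straight knockout shows the assay depends on the channel.

Give your usual 4-OHT for 24 to 48 hours, wash out, passage once and assay around days 7 to 10. Ideally run days 2, 5, 7 and 10 with matched vehicle wells and take lysates for a western, using the straight knockout to validate the band. If this is CFTR, follow the mature glycosylated band C, and warm samples at 37°C rather than boiling them. Also titrate forskolin from about 0.02 to 5 micromolar and compare early swelling rates, since partial loss shows first at low doses.

If they still swell after passage, look at individual organoids and genotype again. A mix of flat and fully swelling ones, with the floxed band returning, means escapers are growing out. In that case, give a second pulse or pick single organoids and expand fully recombined clones.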